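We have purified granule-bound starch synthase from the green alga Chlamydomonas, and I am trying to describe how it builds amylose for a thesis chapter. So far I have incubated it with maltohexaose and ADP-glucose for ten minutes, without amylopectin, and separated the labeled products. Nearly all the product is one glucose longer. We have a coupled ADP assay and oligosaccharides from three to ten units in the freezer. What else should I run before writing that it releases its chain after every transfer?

Test a chain of at least eight glucoses (DP8) alongside a short one. The barley enzyme looks distributive on short chains, yet becomes roughly three times faster and apparently processive around DP8. Your brief maltohexaose reaction could have ended before reaching such a transition. DP7 alone would also be ambiguous, because faster reuse of its released products can resemble retention.

1. Locate any jump by measuring initial rates on DP3 through DP10 with 10 mM acceptor and 1 mM ADP-glucose. For modeling, repeat at a lower concentration if that is saturating.

2. Set up maltotriose and an acceptor at or above the jump, each at 5 mM with 7.5 mM ADP-glucose. If no jump appears, use DP10. Include soluble starch synthase I as a distributive control.

3. Sample from a few percent conversion until the donor runs out, allowing hours for maltotriose products to grow long enough. Discard later samples, since ADP can drive the reverse reaction. Growing peaks shorter than your acceptor are a warning.

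4. Predict distributive profiles with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c(n) is the molarity of length n and k(n) is its relative subsaturating rate. Hold k constant beyond DP10, then vary that assumption. Compare predictions and observations at equal glucose incorporation.

5. Look for a long tail exceeding the prediction while the starting acceptor still outnumbers its first product. Distributive growth at similar rates gives a moving bell shape. In the maltotriose series, note the length where the tail begins.

6. For the long acceptor, extrapolate the fraction of products with multiple additions to zero conversion. A positive intercept supports processivity, whereas extension through rebinding vanishes at that limit. ADP rates cannot make this distinction.

Write a separate conclusion for each length. Barley's apparent processivity is modest and inferred from product profiles, without direct evidence of retention. Your enzyme may switch elsewhere or not at all, and amylopectin may change its behavior.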